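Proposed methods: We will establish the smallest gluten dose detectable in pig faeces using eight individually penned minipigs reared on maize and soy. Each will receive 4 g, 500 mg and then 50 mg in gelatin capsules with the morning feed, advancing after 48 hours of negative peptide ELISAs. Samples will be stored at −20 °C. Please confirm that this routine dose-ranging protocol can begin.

Colleague's assessment: This is a descending series in which each step starts as soon as the previous one seems to have gone. Should clearance come in pulses, the biggest dose can spill into the later steps, where true signals are scarcest. Late peptide from the 4 g would be recorded against 500 mg or 50 mg, and the detection limit would come out too low.

Human stools can turn positive again a week or more after gram doses, with several negative days in between, so negatives do not prove washout. Nor does concentration usually distinguish the rebound from a small new dose. Gut retention is only a suggested cause, and whether pigs do the same needs checking.

I would revise before starting. Give a few pigs 4 g alone and follow them for at least two weeks, continuing past the first negatives. Homogenise every defecation and assay two or more aliquots, which should show how late positives occur. Run the main series upward, provisionally leaving four days after 50 mg and longer than the pilot's last positive after 500 mg, with negative faeces required too. Time each positive from all preceding doses, and assign it only if it fits a single window.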